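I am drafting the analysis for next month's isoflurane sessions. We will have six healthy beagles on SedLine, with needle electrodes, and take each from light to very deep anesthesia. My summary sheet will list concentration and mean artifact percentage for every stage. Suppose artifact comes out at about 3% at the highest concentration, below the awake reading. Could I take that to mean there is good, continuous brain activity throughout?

Heavily suppressed EEG in dogs can come with either high or low artifact on this monitor, so 3% would not tell me that activity was continuous. Under isoflurane, as under propofol, average artifact at peak suppression is below the awake value. My supposed reading would fit a nearly flat trace perfectly well.

Under sevoflurane the average goes well above the awake value. That contrast is unexplained, and the drug is only one candidate alongside the degree of suppression, recording conditions and the dogs themselves.

My sheet therefore needs more. For each stage, I need to inspect the raw trace next to the suppression ratio and muscle activity. Long flat stretches with a high ratio, quiet muscles and sound electrodes will count as heavy suppression, however clean the artifact column looks.

Flat EEG is sometimes flagged under isoflurane too, so automatic deletion could cost me deep periods. I will save all three signals and use them to decide both how deep each dog is and which stretches stay.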